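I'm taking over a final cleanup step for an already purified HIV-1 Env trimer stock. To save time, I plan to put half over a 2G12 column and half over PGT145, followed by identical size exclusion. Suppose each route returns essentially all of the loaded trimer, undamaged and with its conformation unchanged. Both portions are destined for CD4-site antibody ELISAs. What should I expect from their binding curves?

I should expect them to agree within ordinary assay variation.

Two different antibody columns would often give me pause. When a column retains only some of a mixed Env population, it can change binding well away from its own epitope, and the products can still look alike under the microscope. In that setting I'd stick to one column and recheck my epitopes before switching.

Here, though, both halves start from one stock and essentially every molecule comes back unharmed. Nothing is left behind, so neither column can enrich a subset, and neither has altered the conformation. The two tubes hold the same population. A separate column comparison or glycan analysis would spend protein without informing any choice.

I'll measure the concentrations, load equal amounts and run my normal replicate titrations with blanks and a reference antibody. If a curve looks odd, I'll check concentration, dilutions and plate position first. I'll treat the portions as equivalent and use whichever column is cheaper for this step in future.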